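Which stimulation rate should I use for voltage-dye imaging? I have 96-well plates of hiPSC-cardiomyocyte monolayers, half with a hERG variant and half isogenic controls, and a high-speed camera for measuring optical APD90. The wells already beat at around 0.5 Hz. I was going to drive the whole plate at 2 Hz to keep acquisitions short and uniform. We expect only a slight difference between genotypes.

Your wells beat by themselves, which means voltage drifts between beats in at least some cells. A hERG variant can change that drift. Stimulating early may conceal an APD difference, probably by starting both genotypes from similar voltages.

Image spontaneous activity first, for a minute if bleaching permits. Then pace at 1 Hz and 0.8 Hz, allowing about a minute for settling. Average ten or more consecutive stable beats each time, and plan on two multiplicity-corrected APD90 tests, one spontaneous and one at a slow rate chosen in advance. Avoid relying on 2 Hz, where long-APD wells tend to skip beats and get excluded. Report how many wells follow each rate.

For a spontaneous-only difference, inspect beat intervals. If the longer-APD genotype is slower, compare wells with overlapping intervals.

Take-off potential and upstroke velocity also deserve analysis, but ordinary dye signals lack absolute voltage. Patch some cells without holding current and look for a slower upstroke from a more depolarised start. Evidence on masking is sparse, and slow pacing may separate your lines perfectly well, so compare both modes.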